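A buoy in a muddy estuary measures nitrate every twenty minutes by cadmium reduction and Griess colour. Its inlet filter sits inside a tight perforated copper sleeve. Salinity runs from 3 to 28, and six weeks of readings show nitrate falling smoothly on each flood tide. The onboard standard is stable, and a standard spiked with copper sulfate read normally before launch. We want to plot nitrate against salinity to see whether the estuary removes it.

Mixing alone gives a straight line, M(S), between river and sea concentrations at salinity S. With removal R(S), true nitrate is M − R.

The instrument reports y × (M − R), where y is dye yield relative to the standard. The apparent removal is therefore R + (1 − y) × (M − R). Any lost colour looks like lost nitrate.

The sleeve could put y anywhere from about 0.8 down to 0.1. The likely, though unconfirmed, reason is that thiols and chloride preserve leached Cu(I), which breaks down the diazonium intermediate. Neither existing check constrains y. The onboard standard bypasses the sleeve, and copper sulfate supplies Cu(II), which cadmium systems tolerate.

To isolate y, hold true nitrate constant. Split fresh estuary water between sleeved and all-plastic inlets, allow twenty minutes of standing, and replicate across salinities 3 to 28. Then y = sleeved/plastic, and percentage bias is 100 × (y − 1). Compare that with replicate scatter.

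Since y tends to fall seaward, no single multiplier repairs the record. Fit a plastic sleeve, verify against simultaneous bottles taken clear of the inlet, and estimate removal from new data.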